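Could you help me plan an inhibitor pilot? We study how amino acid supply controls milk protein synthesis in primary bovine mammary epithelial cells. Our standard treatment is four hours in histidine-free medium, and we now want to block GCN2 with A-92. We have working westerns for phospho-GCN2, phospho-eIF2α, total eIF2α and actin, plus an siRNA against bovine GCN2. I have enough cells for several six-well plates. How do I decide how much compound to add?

Let phospho-eIF2α (Ser51) decide. A-92 can shut down phosphorylation of this substrate while GCN2's autophosphorylation site, Thr899 in humans, still gives a heavy band. If you increase the dose until that band goes, you may conclude that the compound fails in cattle, or add enough to set off the very response you want to prevent.

1. **Plate two matching series.** Give complete medium to one and histidine-free medium to the other. Within each, test vehicle and 1.25, 2.5, 5, 10 and 20 µM at equal solvent levels. Other kinases also act on Ser51, so the wells with drug in complete medium will show whether A-92 is stressing your cells.

2. **Keep your four-hour treatment.** Leave the inhibitor in until lysis, then probe phospho-eIF2α, total eIF2α and actin. Use phospho-GCN2 as evidence that histidine withdrawal activated the kinase.

3. **Quantify what is left.** Divide phosphorylated by total eIF2α in each lane. Subtract the ratio for vehicle in complete medium from every histidine-free ratio. Then divide each drug-treated difference by the vehicle-treated difference. One means no inhibition, and zero means the rise was prevented.

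4. **Take the lowest dose that scores near zero.** Its partner in complete medium must be no higher than baseline. Keep that dose even if phospho-GCN2 has hardly moved. A renewed climb in phospho-eIF2α at larger doses probably signals overdosing.

5. **Compare it with your siRNA.** Knockdown should suppress the rise too, and affect milk protein synthesis similarly. If the treatment also engages PERK, PKR or HRI, aim for the level in deprived knockdown cells, because zero will be out of reach. Do not add more drug to remove effects that also survive knockdown.

Experience with A-92 is inconsistent across labs, and this range comes from a human cell line under a different stress. Use the pilot to check whether the two bands really diverge in your cultures.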